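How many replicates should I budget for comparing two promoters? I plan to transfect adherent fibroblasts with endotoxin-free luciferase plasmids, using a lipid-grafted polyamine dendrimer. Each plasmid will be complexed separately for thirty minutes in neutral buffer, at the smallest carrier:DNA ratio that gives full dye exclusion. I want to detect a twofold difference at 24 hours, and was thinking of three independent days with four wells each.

Best answer: Endotoxin is the usual suspect in erratic transfections, but your plasmid preparations take care of that. I would look instead at how you chose the ratio, because a test showing that cargo is packaged is being trusted to show that the packages stay separate.

Staying separate can take more carrier. When it runs short, particles merge, and the larger bodies probably fall onto attached cells faster, so that exposure depends on size as well as on what was pipetted. Your two plasmids go into separate tubes. If one mixture clumps more, its promoter could look stronger, and the extra cell damage could be blamed on high expression. Four wells from one tube would all share that error.

In mRNA delivery, lipid-modified polycations can aggregate at low ratios even with almost all the RNA enclosed and a zeta potential above +40 mV. They then transfect more strongly and kill more cells than mixtures much richer in polymer. Whether your dendrimer does this with DNA needs checking before you fix a replicate number.

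Size both plasmids' complexes after thirty minutes, at your ratio and at two, four and eight times it, and measure viability alongside. Remake any micron-sized mixture near pH 5.4 without changing its composition, with buffer-only and polymer-only controls. Smaller particles together with better survival would point to aggregation. Then choose a ratio that is dispersed and tolerated with both plasmids, and calculate your replicates from the variation between independent mixes at that ratio.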